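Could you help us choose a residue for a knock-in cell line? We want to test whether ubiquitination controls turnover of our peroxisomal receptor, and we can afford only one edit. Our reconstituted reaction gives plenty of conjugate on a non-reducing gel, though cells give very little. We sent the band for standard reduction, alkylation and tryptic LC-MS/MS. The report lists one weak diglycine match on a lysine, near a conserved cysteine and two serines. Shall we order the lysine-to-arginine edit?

Hold the order until you have remapped the site. Reduction with DTT would strip ubiquitin from cysteine, and two iodoacetamide adducts weigh the same as diglycine. Direct mapping is realistic, since abundant thioester and oxyester conjugates can remain identifiable even after boiling and in-gel digestion.

1. Make positive controls from a wild-type E2 and its active-site serine mutant. Give each E1, ubiquitin and magnesium ATP for 30 minutes at pH 7.5 and 37 °C. Prepare minus-ATP versions of these and your receptor reaction.
2. Exclude thiol reductants and iodoacetamide throughout. If you need reduction, TCEP preserves thioesters in gel assays.
3. Compare boiled and unboiled aliquots on a gel. Keep your scarce cellular material in SDS at room temperature, because even serine linkages can break on heating.
4. Cut out the stained conjugates, trypsinise overnight in 50 mM ammonium bicarbonate, and recover peptides in 50% acetonitrile with 5% formic acid.
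5. Allow a variable 114.0429 Da on cysteine, serine, threonine and lysine. For unmodified mass M, target m/z = (M + 114.0429 + 1.00728z)/z, including charges three and four.
6. Accept a site only with an accurate precursor, fragments separating the neighbouring candidates, and no counterpart without ATP.
7. If the controls fail, fix the handling. If only the receptor fails, consider Arg-C Ultra plus Lys-C for 3 hours at pH 5 and 37 °C, which avoids the long alkaline incubation. Its diglycine yield is unknown, so compare it with trypsin on your controls.

Choose the edit from a localised site, and check that the substitution reduces conjugation in your reconstituted reaction first. Do not rank residues by peak height, because a fragile major site could look weaker than a stable minor one. The evidence for survival is narrow and recovery is unmeasured, so failure to see the site in cells would not rule it out.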